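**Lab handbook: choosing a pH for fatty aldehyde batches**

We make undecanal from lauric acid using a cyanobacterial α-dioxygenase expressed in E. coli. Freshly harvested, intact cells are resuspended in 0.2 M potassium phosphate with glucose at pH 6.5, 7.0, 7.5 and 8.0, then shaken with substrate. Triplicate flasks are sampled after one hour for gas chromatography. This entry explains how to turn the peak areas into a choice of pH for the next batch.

The aldehyde in these samples forms when fatty acid enters a cell and meets the enzyme in the cytoplasm. Purified α-dioxygenases, exposed directly to phosphate or certain sulfonate buffers, can be strongly inhibited and need profiling in separate acetate, Tris and glycine buffers. Here the cells are intact. Whole cells convert fatty acids in phosphate, probably because they regulate its internal concentration, so keep the buffer and analyze normally.

1. Convert peak areas to concentrations using an undecanal calibration and an internal standard, which corrects for variable extraction and injection.

2. Divide by cell density, so that a heavier suspension is not mistaken for a better condition.

3. Check each flask's final pH, because glucose metabolism can acidify the medium.

4. Plot all replicates and their means against pH, so that differences can be judged against scatter.

5. Choose the pH with the highest yield, or the middle of a plateau, which leaves room for drift. Record it as the best medium pH for this process, since the enzyme itself experiences the cytoplasmic pH.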